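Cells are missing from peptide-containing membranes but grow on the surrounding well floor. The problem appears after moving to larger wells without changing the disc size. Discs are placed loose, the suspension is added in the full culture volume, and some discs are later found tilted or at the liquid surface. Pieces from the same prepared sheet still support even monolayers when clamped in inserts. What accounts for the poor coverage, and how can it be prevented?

The loose discs are most likely floating or shifting during seeding, so cells settle around and beneath them. Larger wells compound this because more of the suspension lies over bare plastic. Good growth on clamped pieces shows that the material and peptide are working.

1. Wet the discs in medium for 30 to 60 minutes before seeding, and release any air trapped underneath.
2. Hold each flat with a sterile glass cloning cylinder or stainless steel ring, which also confines the suspension.
3. Seed directly onto the disc in a small volume, roughly 30 to 50 µL for a 10 mm disc, calculating cell number from the exposed membrane area. Remove surrounding medium first so the drop stays put.
4. Allow two to three hours for attachment in a humidified incubator, checking for drying, then top up gently down the wall with the ring still in place.

To confirm the fix, compare loose and secured discs with a clamped control, and stain nuclei the next morning. If secured discs still lose cells to the floor, use low-attachment plates and a closer-fitting cylinder, or return to the smaller wells or inserts.

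Move discs to fresh wells before any viability or DNA assay, since cells on the plastic will inflate the result.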